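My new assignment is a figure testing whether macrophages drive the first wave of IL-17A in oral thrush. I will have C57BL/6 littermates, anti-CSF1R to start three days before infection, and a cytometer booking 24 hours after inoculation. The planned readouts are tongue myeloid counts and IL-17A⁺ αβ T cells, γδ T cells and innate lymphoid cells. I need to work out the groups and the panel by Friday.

A rushed figure would say "macrophage depletion reduces IL-17A" and might name the wrong cell. Blockade does reduce all three IL-17A-producing populations. But the cells it clearly depletes here are Langerin⁺ dendritic cells, while the Langerin⁻ macrophage-like total shows no clear decrease. Losing dendritic cell IL-1β, IL-6 and IL-23 probably explains the weaker response, though missing or impaired macrophages could too.

So my central comparison must be absolute subset counts in infected mice given antibody versus infected mice given isotype. A naive baseline would confuse the antibody's effect with the Langerin⁺ decline that infection causes anyway. I'll also request uninfected littermates with and without antibody, to see what happens to residents without the infection-driven influx.

For dosing, I'll use 2 mg of intraperitoneal AFS98 on day −3, followed by 0.5 mg on day −1 and again on day 0. At harvest I'll cut away the muscle, mince what remains, and incubate it with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes. I'll skip the density gradient and add counting beads.

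The myeloid panel needs a viability dye, CD45, CD11c, MHCII, Langerin, CD11b, Ly6C and CCR2. I won't build a macrophage gate on CD64, which is also high on Zbtb46-expressing Langerin⁺ cells in healthy tongue. From live CD45⁺CD11c⁺MHCII⁺ events, I'll separate subsets by Langerin and CD11b, then count Ly6C⁺CCR2⁺ recruits and Ly6C⁻CCR2⁻ residents in each Langerin⁻ subset. Recruits can turn those markers off, so I'll read the resident estimate alongside the uninfected groups.

The first panel will show Langerin⁺ loss as evidence of successful treatment. The legend will say "broad depletion" if residents fall too, and "selective within the CD11c⁺MHCII⁺ gate" if they don't. Since numbers say nothing about how well survivors work, I'll attribute the IL-17A result to CSF1R blockade and put a Langerin-specific depletion in Friday's proposal.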